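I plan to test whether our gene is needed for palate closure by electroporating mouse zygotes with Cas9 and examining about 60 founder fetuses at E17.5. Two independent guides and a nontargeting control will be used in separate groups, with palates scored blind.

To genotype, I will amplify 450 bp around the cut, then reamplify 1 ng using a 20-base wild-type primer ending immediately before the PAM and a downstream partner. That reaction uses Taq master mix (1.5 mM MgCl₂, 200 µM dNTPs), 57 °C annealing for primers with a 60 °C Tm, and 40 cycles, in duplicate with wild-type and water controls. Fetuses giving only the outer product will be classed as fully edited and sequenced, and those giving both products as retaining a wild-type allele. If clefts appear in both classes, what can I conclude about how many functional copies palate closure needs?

Your conclusion depends on what the second band means, so think about where that primer sits. Cas9 usually cuts three bases before the PAM, which means a small indel can leave the first seventeen bases matched and alter only the last few. In a short repeat, it may alter none. Taq extends a mismatched end inefficiently, but it does extend it, and annealing three degrees below the Tm in ordinary master mix is fairly forgiving.

Once that happens, the primer becomes part of the product and writes the wild-type sequence into it, so later copies amplify perfectly well. Your 1 ng of outer product is about two billion molecules, enough for a matched template to give a band in roughly ten cycles. Over forty, even very rare mispriming can reach the same plateau. I therefore expect many fetuses with no wild-type allele to give both products, though results differ between labs on how readily small-indel alleles amplify under such conditions.

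Your controls wouldn't reveal this. Wild-type DNA should amplify, water should not, and duplicates will repeat the same error. Because you sequence only the other class, you would never see the misclassified animals, and clefts in complete knockouts could look like evidence that one copy is insufficient.

Even a true wild-type band wouldn't count copies. Founders are often mosaic, so a fetus could carry intact alleles while much of its palate has none. Conversely, a fully edited fetus could retain function through an in-frame deletion.

The test of whether the gene is needed is much sounder. Agreement between two guides makes off-target effects unlikely, the nontargeting group covers electroporation and Cas9 exposure, and by E17.5 a normal palate has closed. An excess of blindly scored clefts with both guides would be good evidence of a requirement.

So clefts in both classes would tell you nothing reliable about copy number, and I am confident of that. Drop the second PCR and deep sequence the outer product from every fetus, relating clefts to the fraction of disruptive alleles. Reserve any claim about one copy versus two for bred offspring carrying a defined null allele, where a heterozygote has one working copy in every cell.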